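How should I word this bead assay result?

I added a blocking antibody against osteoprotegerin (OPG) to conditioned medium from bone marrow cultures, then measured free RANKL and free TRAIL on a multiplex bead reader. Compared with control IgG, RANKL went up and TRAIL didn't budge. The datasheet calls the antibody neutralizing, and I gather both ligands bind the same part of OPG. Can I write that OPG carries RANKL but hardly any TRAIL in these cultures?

Best answer: Not yet, because OPG loaded with TRAIL would give the same result if your antibody couldn't pry it off. Each increase is roughly the amount bound times the share released. That share can differ between ligands despite a common binding region, and "neutralizing" may only mean that the antibody stops new binding.

Test it on complexes that already exist:

1. Coat wells with OPG, block, and load RANKL or TRAIL separately. Try 2 ng/ml for two hours at room temperature. The ligand must go in before the antibody.
2. Holding ligand constant, add buffer, control IgG, or antibody at doses around yours for about six hours.
3. Wash and detect what remains with biotinylated anti-ligand antibody and streptavidin-HRP, checking for a clear, unsaturated signal.
4. Subtract background and calculate release as 1 − (antibody signal / control IgG signal).

If TRAIL comes off, a small pool is plausible, provided your beads detect only free TRAIL and tolerate the antibody. If it stays on, capture OPG from the medium and measure the attached TRAIL directly.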